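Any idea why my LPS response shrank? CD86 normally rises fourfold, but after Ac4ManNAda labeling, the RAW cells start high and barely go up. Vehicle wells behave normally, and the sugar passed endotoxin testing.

My best bet is that the labeling itself is activating the cells, leaving little room for LPS to raise CD86. In RAW cells, 400 µM Ac4ManNAda for 48 hours can raise CD86 about as much as LPS does, probably through the adamantane, though the mechanism is unknown. Compare absolute intensities: if labeled cells start near your vehicle plus LPS level, you likely have a ceiling effect. Peracetylated sugars can also stress cells and modify protein cysteines at high doses, and this hydrophobic one may precipitate. Look for crystals, dilute into warm medium, and try a lower dose. Feed for 48 hours, since 24 may barely label.

The next possibility is higher staining background, since enlarged, dying or sticky cells inflate the baseline and compress the fold change. Run unstained and isotype controls on the labeled cells, with Fc block and a viability dye. If those controls rise too, subtract each condition's own background.

Third, prolonged stimulation may have made the cells tolerant to LPS, which also calls for gentler labeling.

To separate these, run vehicle and your full, half and quarter doses, each with and without LPS. Include dose-matched amantadine (tag only) and Ac4ManNAc (sugar only). Change the medium before stimulating, then measure TNF at 4 to 6 hours and CD86 at 24. TNF from labeling alone indicates activation, weak TNF after LPS suggests tolerance or toxicity, and normal TNF points toward background or narrower activation. CD86 rising with amantadine but not Ac4ManNAc implicates adamantane.

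If every useful dose raises CD86, an overnight rest is unlikely to help, since the rise can persist at least two days. Try a brief coating with an adamantane PEG lipid and recheck CD86.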